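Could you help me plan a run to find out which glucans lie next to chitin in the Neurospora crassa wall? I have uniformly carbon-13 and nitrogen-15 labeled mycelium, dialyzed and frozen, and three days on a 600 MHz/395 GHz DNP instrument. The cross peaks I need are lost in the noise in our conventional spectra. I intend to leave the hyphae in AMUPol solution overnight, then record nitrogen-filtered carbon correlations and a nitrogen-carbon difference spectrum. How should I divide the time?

Your timetable depends on changing the overnight soak. Intact hyphae can remain unenhanced after any length of soaking, probably because the radical stays too far from the tightly packed polymers. Grinding can give around 30-fold enhancement. Since averaging time follows the inverse square of sensitivity, an hour's experiment could take over a month without it.

Combine about 5 mg of moist mycelium with 50 µL of fresh 10 mM AMUPol in 60:30:10 d8-glycerol/D2O/H2O by volume, and **grind them together thoroughly for 10–15 minutes**. Load about 3 mg into a 3.2 mm sapphire rotor.

On the first morning, compare otherwise identical carbon cross-polarization spectra near 100 K with microwaves on and off. Look for a ratio near 30 and a 3–5 second buildup on the 99–105 ppm wall peaks, although these values are not established across fungi. Enhanced solvent with weak wall signals calls for regrinding. No gain anywhere points to the radical or microwaves.

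Only then allot several hours to the filtered correlation and roughly a day to the difference spectrum. Because you want native contacts, also compare conventional spectra before and after grinding.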